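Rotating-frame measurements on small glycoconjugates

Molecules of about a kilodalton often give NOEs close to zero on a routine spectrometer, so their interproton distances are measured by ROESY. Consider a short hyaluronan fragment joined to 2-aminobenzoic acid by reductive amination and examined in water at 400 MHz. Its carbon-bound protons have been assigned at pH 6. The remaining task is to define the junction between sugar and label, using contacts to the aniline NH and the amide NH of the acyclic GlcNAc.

Solvent exchange erodes ROEs just as it does NOEs. The pH of 7.5 to 8 predicted from standard exchange constants is probably too low for this pair, which may be best observed near 9.4 with the amide still present. Since support for that value is limited to one conjugate, titrate from pH 6 to about 10, sampling densely past 8.5. Acquire the ROESY where the fainter NH is clearest in 1D spectra. Finally, remeasure the proton and carbon shifts. Close agreement with pH 6 supports using the distances for the molecule in neutral solution.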